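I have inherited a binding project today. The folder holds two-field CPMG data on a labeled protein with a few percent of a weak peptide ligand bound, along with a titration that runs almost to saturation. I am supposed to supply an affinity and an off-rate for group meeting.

I'll first look for peaks that stay weak near saturation. Even small peptides can switch between bound conformations, raising the bound R2. An equal-R2 fit then shrinks the bound population and can overestimate Kd roughly tenfold while getting |Δω| right. So I'll fix the population from the titration Kd and total site and ligand concentrations: pB = [S − √(S² − 4PL)]/(2P), with S = P + L + Kd. Then I'll float both states' R2 values and take koff = (1 − pB)kex. How often this matters is uncertain, so I'll compare the ordinary fit's Kd with the titration.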